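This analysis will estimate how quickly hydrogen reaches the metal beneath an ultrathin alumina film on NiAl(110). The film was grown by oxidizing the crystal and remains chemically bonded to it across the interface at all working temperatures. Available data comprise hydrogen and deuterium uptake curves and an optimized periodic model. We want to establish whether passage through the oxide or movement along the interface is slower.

The interfacial bonds fix the oxide's lateral position. Paired calculations, with a film free to slide in one and pinned in the plane in the other, are needed when weak adhesion leaves that position unknown. This film has no such freedom, so we will use one conventional series. We will relax the oxide, adsorbates and upper alloy layers, calculate nudged elastic band paths for entry and interfacial hopping, and put the resulting rate constants into one kinetic model. Its predictions will be compared with the uptake curves for both isotopes.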